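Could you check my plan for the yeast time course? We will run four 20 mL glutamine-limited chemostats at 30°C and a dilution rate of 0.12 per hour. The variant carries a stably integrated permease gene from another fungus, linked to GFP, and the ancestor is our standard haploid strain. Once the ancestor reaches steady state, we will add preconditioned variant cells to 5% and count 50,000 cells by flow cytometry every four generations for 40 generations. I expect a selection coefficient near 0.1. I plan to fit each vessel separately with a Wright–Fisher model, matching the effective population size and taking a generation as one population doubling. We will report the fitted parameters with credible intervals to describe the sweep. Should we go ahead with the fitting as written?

A chemostat has overlapping generations, whereas a Wright–Fisher model has discrete ones, so the first concern is whether that mismatch distorts the sweep. Under constant selection, both give a straight line in log odds against time. One doubling takes ln 2/0.12 = 5.8 hours, and choosing it as the generation simply sets the units of the selection coefficient.

The two descriptions can differ in drift by a modest factor, which would matter for a variant starting from a few cells. Here, even a conservative effective size of ten million gives a standard deviation over the first four generations of √(4 × 0.05 × 0.95/10,000,000) = 0.00014. Counting error is larger, at √(0.05 × 0.95/50,000) = 0.001. Drift is therefore negligible, and scatter around the curve will mainly reflect measurement.

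The sampling window could miss the informative part of the sweep, but starting odds of 5/95 = 0.053 should rise to about 0.053 × exp(0.1 × 40) = 2.9, a frequency of 2.9/3.9 = 74%. That rise is well covered, and fixation is unnecessary for estimating its slope.

Marker loss and an initial physiological lag are addressed by stable integration and preconditioning. New adaptive mutants do arise under nitrogen limitation, but they start far rarer than the variant and have little time to catch up. A better permease could also lower residual glutamine as it spreads, changing its own advantage. However, well below saturation both strains' growth rates scale roughly with concentration, so their ratio should change little, and substantial curvature would be visible in the planned series.

Separate fits also preserve any differences among the four vessels, which pooling could conceal.

The fitting should go ahead as written. Confidence in the model's suitability is high, and if the coefficient is near 0.1, each vessel should show a smooth, nearly deterministic rise to roughly three quarters of the population.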